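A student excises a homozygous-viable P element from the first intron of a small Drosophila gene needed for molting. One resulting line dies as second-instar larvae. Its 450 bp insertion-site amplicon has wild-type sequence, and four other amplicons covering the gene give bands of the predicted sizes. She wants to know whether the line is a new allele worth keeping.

Question 1: Do these results exclude a new allele?

Answer: No. An indel of several bases could lie 1–2 kb away, unread and too small to shift a band. How often this happens is unknown.

Question 2: What should she sequence?

Answer: She should sequence overlapping amplicons from homozygous larvae, covering the complete gene, its promoter and at least 2 kb on either side of the site.

Question 3: What should she compare them with?

Answer: She needs the parental insertion chromosome, because differences from the reference genome may be old polymorphisms.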